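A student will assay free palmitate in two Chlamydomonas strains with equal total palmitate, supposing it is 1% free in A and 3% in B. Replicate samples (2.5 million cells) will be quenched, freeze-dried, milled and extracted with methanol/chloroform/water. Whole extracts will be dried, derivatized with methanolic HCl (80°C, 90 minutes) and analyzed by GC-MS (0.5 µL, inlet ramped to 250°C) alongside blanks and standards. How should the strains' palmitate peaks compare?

Let's start with what methanolic HCl is meant for. It is a standard reagent for turning whole lipids into methyl esters for total fatty acid profiling. It reports free fatty acids only if we give it material in which essentially all the acyl chains are already free, such as a purified fraction.

Does our extract qualify? Chloroform and methanol recover the alga's thylakoid glycolipids, betaine lipid, phospholipids and triacylglycerol, so 97 to 99% of our palmitate arrives bound. If just 10% of that reacted, we would see about 10.9 units in A and 12.7 in B, shrinking a threefold difference to less than 1.2-fold. At 80°C for 90 minutes, transesterification should be nearly complete. Free and bound palmitate become the same methyl palmitate before reaching the inlet, and neither blanks nor free acid standards will reveal this.

So we should expect essentially equal peaks, reflecting the strains' equal total palmitate. To see the threefold difference, we should isolate the free fatty acids by aminopropyl solid-phase extraction or TLC before methylation. We can add labeled palmitate at extraction to track recovery, and an odd-chain esterified lipid to check for hydrolysis or carryover.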